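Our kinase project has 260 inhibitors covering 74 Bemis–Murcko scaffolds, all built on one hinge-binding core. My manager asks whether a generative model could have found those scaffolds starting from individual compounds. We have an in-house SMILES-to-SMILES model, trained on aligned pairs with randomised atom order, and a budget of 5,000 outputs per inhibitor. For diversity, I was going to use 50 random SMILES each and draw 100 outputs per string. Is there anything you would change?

Yes, put all 5,000 draws into one string that starts with the hinge-binding core. A model trained this way appears to carry over early atoms and rewrite later ones. Many random strings would therefore spend your budget keeping a peripheral ring and altering the core that all 74 scaffolds require.

To find that string, keep shuffling with RenumberAtoms and writing with canonical=False. Check your core match against _smilesAtomOutputOrder, and select a version that begins in the core and completes it earliest. This choice matters most.

Next, run multinomial sampling at temperature 1.2. You can gain somewhat more by fixing the opening core tokens in the decoder, as long as they lock in no substituent and block no substitution site.

Score each inhibitor as the number of other known scaffolds recovered divided by 73. Report the mean apart from pooled recovery.

The advantage over random strings is reasoned rather than measured, so run your original design alongside this one on ten inhibitors, comparing core retention and recall.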